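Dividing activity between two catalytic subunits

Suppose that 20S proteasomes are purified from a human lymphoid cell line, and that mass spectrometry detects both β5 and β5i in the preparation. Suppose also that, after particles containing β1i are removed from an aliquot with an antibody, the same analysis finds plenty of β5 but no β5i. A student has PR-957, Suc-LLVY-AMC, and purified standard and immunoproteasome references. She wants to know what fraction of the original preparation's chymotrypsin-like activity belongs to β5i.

A hasty result, obtained by adding a generous excess of inhibitor to be safe, could overstate β5i, because high doses of PR-957 also inhibit standard β5.

There is sometimes good reason to go above the minimal dose. The purified human intermediate β1–β2–β5i needs more PR-957 for full inhibition than either the immunoproteasome or the β1i–β2–β5i intermediate. Where it is present, a dose chosen on immunoproteasome can leave some of its activity to be counted as standard.

Here the depletion settles the matter. Particles of the β1–β2–β5i type lack β1i, so they would have stayed behind and supplied a β5i signal. No such signal remains. The β5i in this preparation therefore sits in particles that carry β1i, and the ordinary calibration suits them. The procedure is as follows.

1. Pre-incubate the immunoproteasome reference with a dilution series of PR-957, holding time, temperature and solvent concentration constant. Add the peptide and measure initial rates.
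2. Choose the lowest dose that gives full inhibition, and verify that it leaves the standard reference active.
3. Treat replicate aliquots of the original, undepleted preparation with that dose or with vehicle, under the same conditions.
4. Measure the linear rise in fluorescence, and subtract the slope of a substrate-only blank from every rate.
5. Calculate the β5i fraction as (vehicle rate − treated rate) / vehicle rate. Assign the remaining fraction to standard proteasome.

The answer is a share of activity toward this peptide. It is not a count of particles, since different subtypes need not cleave the substrate equally fast.

The student has no need to prepare an additional intermediate reference or to raise the concentration. She should use the minimal immunoproteasome dose and report the two fractions in the usual way.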